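When does a scarcity of fluorescent cells mean that the cells themselves are scarce? In freshly infarcted mouse heart, it does not. A reporter for the activation protein αSMA misses most fibroblasts that contain it, probably because fluorescence trails the protein. Adjusting the sorter cannot find cells with no signal. In general, a count reflects both a population's size and the label's reach.

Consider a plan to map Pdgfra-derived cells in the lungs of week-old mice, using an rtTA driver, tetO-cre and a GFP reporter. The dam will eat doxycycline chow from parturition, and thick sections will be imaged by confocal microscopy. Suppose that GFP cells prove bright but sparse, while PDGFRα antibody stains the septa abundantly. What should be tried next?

As in the heart, an induced label is being trusted to represent a population, and those it fails to reach vanish from the tally. PDGFRα staining, like αSMA staining, exposes the gap. Taken at face value, the map would make this lineage a minor component of the septa. Better imaging is unlikely to help, since the labelled cells are already bright.

The heart allows a later harvest, but here the likely obstacle is delivery. Newborns eat no chow, and milk probably supplies too little drug. Injecting the dam would still depend on milk. The next step is therefore to inject the pups, which reportedly improves labelling greatly, though no figures are available. Give 100 mg/kg doxycycline intraperitoneally on the day of birth, using a 30-gauge or finer needle, and maintain the dam on 625 mg/kg chow until collection. If many PDGFRα-positive cells still lack GFP, check for leakage at injection, then pilot repeat doses.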